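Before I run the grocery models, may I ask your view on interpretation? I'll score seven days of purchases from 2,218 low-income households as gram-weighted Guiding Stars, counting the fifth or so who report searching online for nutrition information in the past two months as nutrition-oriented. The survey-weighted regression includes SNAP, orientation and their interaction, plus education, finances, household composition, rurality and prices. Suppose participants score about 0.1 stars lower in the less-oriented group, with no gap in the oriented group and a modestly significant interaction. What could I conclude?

Let's start with what our label picks up. Online searching reflects interest in nutrition, but also internet access, and it misses interested people who look elsewhere. Misclassification unrelated to SNAP would generally blur the groups and shrink the interaction. To manufacture it, searching would have to select better shoppers more strongly among participants, by about 0.1 star after adjustment. That is possible, but nothing here points to it, so we keep the comparison and name the measure explicitly.

Next, gram weighting gives drinks considerable influence. Moving 5% of basket weight down two stars would produce our whole gap, so it could reflect a narrow, though real, purchasing difference.

Finally, splitting the sample leaves only about 440 searchers. Their SNAP estimate will have roughly twice the standard error of the other group's, so "no gap" may still accommodate a meaningful one.

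We can conclude that participation is associated with slightly lower purchase quality among households not reporting online nutrition searches, with no detectable gap among searchers and modest evidence that the associations differ. We should show both gaps and the interaction with intervals. Because households select into both SNAP and searching, we cannot conclude that SNAP worsens purchases or that nutrition education would close the gap.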